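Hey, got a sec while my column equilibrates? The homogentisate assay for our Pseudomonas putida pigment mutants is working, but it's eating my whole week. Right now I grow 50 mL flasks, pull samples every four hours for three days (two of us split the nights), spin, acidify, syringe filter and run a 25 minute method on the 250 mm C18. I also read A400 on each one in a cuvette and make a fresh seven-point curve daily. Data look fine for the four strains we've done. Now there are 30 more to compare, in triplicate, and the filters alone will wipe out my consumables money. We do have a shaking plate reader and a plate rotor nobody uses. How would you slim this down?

I'd screen everything in plates and save HPLC for a few time points. Your 90 cultures fit across three 96-well plates, one replicate per run, with room for wild type and blanks. Use 150 to 200 µL per well, fill the edge wells with water, and let the reader log A400 and OD700 overnight and onwards. Pigment interferes less at 700 nm, but cells scatter at 400, so finish by reading spun supernatants.

For homogentisate, grow parallel deep-well plates at 0.5 to 1 mL per well under breathable seals. Pick three daytime points from your existing curves, covering the rise, peak and decline. The peak can be brief, so a mutant that browns earlier or later may look falsely low. Check whether your curves peak near first colour, and if so, shift those mutants' samples to bracket their own onset. Spin, transfer, acidify, then spin again for 15 minutes at around 3,000 to 4,000 g. Taking only the top liquid and using a guard column lets you drop the syringe filters. Freeze at −80 °C and run in batches.

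That leaves 270 injections, so shorten the method too. A 100 mm C18 should manage about 8 to 10 minutes, or you can start the wash just after your peak on the current column. Calibrate once per batch, with a check standard every 10 to 15 injections.

Run your four known strains first, because aeration changes in plates. If their ranking holds, carry on, and keep flasks for confirming the interesting mutants.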